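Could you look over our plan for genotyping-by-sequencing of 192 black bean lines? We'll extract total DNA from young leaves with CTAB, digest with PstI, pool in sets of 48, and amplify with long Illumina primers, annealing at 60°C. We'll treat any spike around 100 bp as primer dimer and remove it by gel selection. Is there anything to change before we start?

I'd pause at deciding what the spike is from where it appears. A separation reports one property, and molecules that coincide in it are read as whichever you anticipated. Enzymologists can miss the growth of a sugar chain this way: neutral and charged additions offset each other on an ion-exchange column, so product passes for starting material.

In your case, something amplified from the plant could pass for a reagent by-product. You'd blame the primers alone, and the gel would remove the evidence only after it had competed with your library throughout PCR.

Common bean PstI libraries do give such a product, near 90 bp. It most likely depends on mitochondrial DNA, though partial primer annealing is only the inferred explanation. Before your CTAB step, resuspend the frozen powder in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Spin for 10 minutes at 200 g and keep the nuclear pellet. Replace the 60°C program with about 24 two-step cycles, 20 seconds each at 95°C and 72°C. Keep your gel selection, but take a trace first.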